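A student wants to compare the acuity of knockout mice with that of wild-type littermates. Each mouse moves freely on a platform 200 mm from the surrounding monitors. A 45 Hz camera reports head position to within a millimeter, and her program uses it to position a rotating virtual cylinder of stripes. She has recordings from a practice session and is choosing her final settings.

She should deliberately slow the cylinder's recentering and tune it on live mice.

**Question 1. Why slow it when the tracker is so accurate?**

A rapid shift widens the stripes on one side and can alarm the mouse as an approaching object would. Its reaction shifts the cylinder again, producing an oscillation that disrupts stripe following and may reduce apparent acuity. None of this requires tracker noise.

**Question 2. What should she program, and at what cost?**

The center should be the mean of the latest 30 head positions, about 0.7 seconds, with the buffer initially holding the first valid position throughout. Rotation and scored head angles skip this averaging. A passing 6 mm offset changes spatial frequency by up to roughly 6/200, or 3%.

**Question 3. Can her recordings tell her the right window?**

They cannot, because a recorded mouse never reacts to a new setting, and no best window has been established. She must log head and center positions in live sessions, extend the window until shifts stop setting off chains of jerks, and apply that window to both genotypes.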